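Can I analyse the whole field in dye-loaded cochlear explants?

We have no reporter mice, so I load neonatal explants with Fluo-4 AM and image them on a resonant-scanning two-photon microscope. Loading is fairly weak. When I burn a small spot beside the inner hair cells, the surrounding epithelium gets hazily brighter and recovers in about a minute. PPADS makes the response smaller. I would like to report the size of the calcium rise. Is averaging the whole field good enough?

First, make the same lesion in several littermate explants that went through your loading procedure with the dye left out. Keep the age, turn, depth, wavelength, power, gain and lesion size the same, and try PPADS on them too.

You need this because injured cochlear tissue can get brighter under two-photon excitation with no indicator present. The effect lasts around a minute and weakens in PPADS, just like yours. It probably reflects optical changes as supporting cells shrink, so using a dye offers no protection. It has not been characterised across microscopes, and it appears only in some recordings, so one flat blank settles little.

A whole-field average would mix it with any calcium signal. Instead, outline loaded cells separately from the haze, subtract a quiet background region, and subtract each trace's mean over the 30 seconds before injury. Compare this ΔF between loaded and blank explants, because dividing by a blank's tiny baseline is misleading.

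Call it calcium if it follows loaded cells and clearly exceeds the blanks. The drop with PPADS should exceed theirs too. Until then, report a PPADS-sensitive fluorescence increase.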